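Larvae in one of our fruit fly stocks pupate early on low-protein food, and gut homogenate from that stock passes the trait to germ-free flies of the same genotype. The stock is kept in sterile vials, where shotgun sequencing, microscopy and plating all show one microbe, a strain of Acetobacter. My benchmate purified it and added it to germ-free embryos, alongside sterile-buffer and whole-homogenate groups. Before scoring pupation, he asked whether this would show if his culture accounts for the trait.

The design is sound. Germ-free recipients can mislead when an isolate depends on other microbes that came along in the whole transfer. That possibility would call for adding it back to affected animals whose trait an antibiotic had removed.

These donors carry only one strain, however, so it has no microbial partners to lose. Colonizing germ-free flies recreates the donor community. Go ahead, confirm colonization by plating, and compare time to pupation across replicate vials. If the culture speeds development relative to buffer as much as homogenate does, it accounts for the trait.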